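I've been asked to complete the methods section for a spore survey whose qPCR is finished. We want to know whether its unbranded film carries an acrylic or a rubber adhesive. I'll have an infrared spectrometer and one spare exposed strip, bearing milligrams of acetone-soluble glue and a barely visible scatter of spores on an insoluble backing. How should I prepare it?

The obvious worry is that spores will muddy the spectrum, but such a trace will hardly register against milligrams of glue.

The easy preparation is to soak the strip, discard the backing and dry the liquid. That gives me pause, because whatever fails to come through such a separation is missing from the measurement. With spores on adhesive PCR film, this very sequence can leave nothing that amplifies, and the cause is unknown. For a DNA measurement I'd want the film itself in the bead tube.

This time, though, I'm measuring the glue, and I know that it dissolves. Every spore could be lost without changing which polymer I find.

I'll soak the strip in acetone in a glass vial, remove the backing and dry a few drops on a salt plate. Once the solvent has completely gone, I'll compare the spectrum with references, looking for the strong ester carbonyl band of an acrylic.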